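At the rim of a rat's retina, ganglion cells lie far more sparsely than near the centre. The rim is also what gets trimmed away during mounting. Count what remains perfectly, and your total is still too low and your density too high.

Soil scientists separate minerals in a dense salt solution, then rinse out the salt. Carbon leaves too, probably because rinsing disperses particles and dissolves organic matter. In both cases, something thrown away during preparation held part of the answer.

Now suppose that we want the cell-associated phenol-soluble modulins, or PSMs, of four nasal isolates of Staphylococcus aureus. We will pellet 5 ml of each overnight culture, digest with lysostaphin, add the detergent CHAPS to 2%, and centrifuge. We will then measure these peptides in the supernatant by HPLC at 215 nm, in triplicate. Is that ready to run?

Ask what never reaches the instrument. Anything that associates with discarded material drops out of the count. Our trimmed rim is the debris pellet, and PSMs, having one oily face, may cling to liberated proteins or lipids and sink with them. That explanation is untested, but this lysate does yield less PSM than a CHAPS wash of unbroken cells. Our supposed total would fall short of the surface pool alone. The evidence covers one strain, so don't assume an equal shortfall in all four.

Leave out the lysostaphin. Vortex the intact cells for 10 minutes in 300 µl of 2% CHAPS, or of 6 M guanidine hydrochloride, which is easy on the column. Spin at about 20,000g for 5 minutes and prepare the supernatant for HPLC. Report extractable surface PSM, and never label a cleared lysate "total".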